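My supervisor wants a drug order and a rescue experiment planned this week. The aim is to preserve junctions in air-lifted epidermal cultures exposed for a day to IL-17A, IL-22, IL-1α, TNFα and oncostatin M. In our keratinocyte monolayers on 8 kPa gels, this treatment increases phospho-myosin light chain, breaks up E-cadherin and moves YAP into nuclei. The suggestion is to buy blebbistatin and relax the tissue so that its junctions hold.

The air-lifted cultures are stratified, whereas all our myosin evidence comes from a single layer. In stratified epidermis, these cytokines can reduce myosin phosphorylation within the day, and an 8 kPa gel does not reproduce that behavior. Junction breakdown and nuclear YAP should still appear, but there may be no excess myosin activity to block. Blebbistatin itself produces both changes in monolayers.

Before committing, I will stain treated and untreated tissue for the Ser19 and Thr18/Ser19 phosphorylated forms, compare background-subtracted means, and inspect suprabasal borders. I anticipate weaker signal and gaps in the outlines. That expectation rests largely on one immortalized line, so I will use independent cultures and verify stimulation with CCL20.

For the rescue, I will order the ROCK2 inhibitor KD025 and use it at 20 μM. My endpoints will be E-cadherin continuity and the nuclear/cytoplasmic YAP ratio. Both can improve while diphosphorylated light chain barely moves, so I will not describe a rescue as relaxation. I will also note that off-target effects remain possible.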